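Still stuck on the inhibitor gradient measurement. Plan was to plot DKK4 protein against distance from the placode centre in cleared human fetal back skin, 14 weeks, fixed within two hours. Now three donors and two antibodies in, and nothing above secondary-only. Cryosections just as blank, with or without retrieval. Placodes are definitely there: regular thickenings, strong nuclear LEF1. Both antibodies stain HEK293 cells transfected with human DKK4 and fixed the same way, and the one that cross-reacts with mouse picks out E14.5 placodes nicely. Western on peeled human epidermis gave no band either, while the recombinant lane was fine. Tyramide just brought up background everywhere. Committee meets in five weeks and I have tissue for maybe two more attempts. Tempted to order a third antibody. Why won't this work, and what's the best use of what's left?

Most likely there is too little DKK4 to measure, so I wouldn't buy a third antibody. Unlike in mouse, DKK4 RNA is essentially undetectable in uncultured human fetal placodes, even with strong LEF1. That fits your blank tissue and working controls. Trace or transient expression remains possible, and secreted protein is dilute and easily lost. Check your mouse images: if staining stops at the placode edge, this method cannot see a gradient even where it works. The blank western adds little, because whole epidermis dilutes the placodes and peeling can wash secreted protein away.

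Confirm it once with RNA in sections, since RT-PCR can give a band from transcripts too scarce to stain. This week, look up DKK4 in public human fetal skin single-cell data and order RNAscope probes for DKK4, EDAR and an alternative such as DKK1 or SOSTDC1. Use spare cryosections if you have them, otherwise your first attempt, with PPIB and dapB controls and E14.5 skin with a mouse Dkk4 probe. Put DKK4 in far red to limit autofluorescence.

To make a blank interpretable, validate the human probe by inducing DKK4. If you can get fresh fetal skin, culture pieces on filters for about 20 hours at 37°C in DMEM with 5% FBS, 250 ng/mL WNT3A and 500 ng/mL RSPO2, alongside vehicle. Expect clear signal with stimulation and weak signal from culture alone. Otherwise, use your transfected cells, provided the construct covers the probe's target.

If controls stain but native EDAR-positive placodes don't, report DKK4 as below detection and spend the last attempt on the best alternative inhibitor, choosing the youngest placodes. If stimulated skin is blank too, troubleshoot the probe and stimulation first. For whichever inhibitor is present in uncultured skin, use tangential sections or whole-mount HCR, and plot transcript signal against distance from the placode centre, alongside AXIN2 or nuclear LEF1. That maps the inhibitor's source and the WNT response, though it doesn't measure protein spread.

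Meanwhile, measure placode diameter, nearest-neighbour spacing and radial LEF1 intensity from any suitable images you already have. That gives you a result for the committee whatever happens, and can constrain a spacing model. Present the protein work as a well-controlled negative and a likely species difference, and agree the revised aim with your supervisor now.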